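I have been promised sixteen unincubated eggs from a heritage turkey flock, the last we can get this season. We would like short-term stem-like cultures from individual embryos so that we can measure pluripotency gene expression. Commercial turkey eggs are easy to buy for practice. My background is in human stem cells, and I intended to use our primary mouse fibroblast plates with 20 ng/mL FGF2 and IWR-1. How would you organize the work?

Settle the feeder before opening any heritage egg, and make the STO mouse line your leading candidate. With FGF2 and WNT inhibition, most chicken embryos yield stem-like colonies on STO, while only around a tenth do on primary fibroblasts, whichever inhibitors are present. That ranking is not established for turkey, so run commercial eggs on both feeders in identical medium. Choose the one with the higher fraction of embryos giving flat colonies with large nuclei and prominent nucleoli.

Treat the STO cells with 10 µg/mL mitomycin C for two hours, wash them, and freeze aliquots. Thaw them onto 0.1% gelatin in 24-well plates a day before seeding. Give each gently dissociated area pellucida one well, with XAV-939 as well as IWR-1, piloting the doses on your practice eggs. Cut FGF2 to 4 ng/mL, because your human dose makes chicken cultures harder to passage.

Feed daily and move colonies to fresh feeders with Accutase after two to three days. Collect RNA early, alongside fresh blastoderm, since the cultures may survive only several passages.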